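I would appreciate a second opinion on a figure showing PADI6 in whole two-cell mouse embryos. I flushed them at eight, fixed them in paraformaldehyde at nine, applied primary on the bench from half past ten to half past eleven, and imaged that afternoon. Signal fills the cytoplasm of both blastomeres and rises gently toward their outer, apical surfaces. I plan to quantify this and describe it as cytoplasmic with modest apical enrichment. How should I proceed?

Your reading is reasonable, so go ahead. Peripheral PADI6 becomes suspect when paraformaldehyde-fixed whole mounts spend a night in primary antibody, or in buffer before staining. That can produce a sharp false ring around a nearly empty interior. Your embryos went promptly into a one-hour primary at room temperature, so that cause is absent. A gentle apical gradient also fits the greater density of lattices there at this stage.

Use the images you have. Select an unsaturated plane through the middle of each blastomere and draw profiles from the apical surface to the cell contact. Measure mean apical cortical intensity and divide it by mean interior intensity, avoiding the nucleus. Average the two blastomeres so that each embryo contributes one value, and show the spread across embryos. Include your staining times in the legend.

Laboratories have had mixed results with these patterns, so check the gradient in sections, as you would for any claim of cortical enrichment. Your staining schedule and fixative can stay as they are.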